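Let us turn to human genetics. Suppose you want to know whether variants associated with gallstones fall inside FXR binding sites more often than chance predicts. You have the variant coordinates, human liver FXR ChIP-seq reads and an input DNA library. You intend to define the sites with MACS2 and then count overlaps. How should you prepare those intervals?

Input can enlarge a peak list, about eightfold in one human liver FXR dataset under MACS2. Such extras aren't necessarily real, and false ones would distort your enrichment. So call at `-q 0.05` with and without input, changing nothing else, and discard blacklisted regions. Retain input if it adds few intervals, or if they carry FXR's motif clearly more often than matched random DNA. If they're flat and motif-poor, start by trying a better control or no-control peaks purged of input pileups. Count variants in that replacement if it keeps known targets and passes those checks better.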